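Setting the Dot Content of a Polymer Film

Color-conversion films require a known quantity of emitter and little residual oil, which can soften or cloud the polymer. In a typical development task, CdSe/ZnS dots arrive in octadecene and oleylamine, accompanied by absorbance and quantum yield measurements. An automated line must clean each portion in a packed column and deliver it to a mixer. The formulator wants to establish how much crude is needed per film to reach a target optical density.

Load the crude with methanol onto methanol-conditioned, nonporous, octadecyl-silanized beads. Because the liquids are immiscible, dot-bearing oil coats the packing. Loading with ethanol creates nonadherent precipitate and risks underdosed films.

Next, wash with approximately 2 VE of methanol, where VE is the volume eluting 99.5% of a tracer dye. Only afterward exploit ethanol's greater extracting power, limiting it to approximately 0.5 VE, and release the dots with hexane.

Divide the crude requirement calculated without losses by the fractional recovery. Treat 0.8 as provisional, and verify it by comparing dilution-corrected absorbance times volume for product and feed.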